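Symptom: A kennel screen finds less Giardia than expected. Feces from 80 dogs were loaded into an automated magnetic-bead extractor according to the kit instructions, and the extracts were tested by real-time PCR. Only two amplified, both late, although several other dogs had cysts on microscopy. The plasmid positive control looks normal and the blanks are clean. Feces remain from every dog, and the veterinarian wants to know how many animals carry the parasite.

Wash the feces in chloroform:methanol before lysis, then extract the dried solids. Direct bead extraction can leave PCR inhibitors in nearly every fecal extract, which a clean plasmid control cannot reveal. The solvent removes lipids, while DNA dissolves poorly in it and should mostly stay behind. Include firm stools, because consistency does not predict extract quality.

Use a fume hood and chloroform-resistant tubes.

1. Homogenize the feces and weigh out 100 mg.
2. Add 1 mL of chloroform:methanol (2:1 by volume).
3. Mix vigorously for 30 seconds and vortex for 10 seconds.
4. Centrifuge for 5 minutes at 2,000 rpm, adjusting for your rotor if the solids do not separate.
5. Discard both liquid phases as halogenated waste. Keep all solids, including those at the interface.
6. Dry at 40°C for 10 minutes, or longer if solvent remains.
7. Begin the normal kit protocol.

In cat feces, expect amplification about three to four cycles earlier. The evidence is limited to one platform and does not establish performance in dogs or after freezing. The wash has not been compared with bead beating or inhibitor-removal buffers.

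Therefore, first extract washed and unwashed aliquots, including the microscopy positives, stored like your other samples. Add equal amounts of a control DNA that the extracts lack to reactions containing extract or water. Calculate ΔCt as the Ct with extract minus the mean water Ct from the same run, since controls drift between runs. Percent recovery is approximately 100 × 2^(−ΔCt). A ΔCt above 1 indicates inhibition, and above 3 indicates strong inhibition.

Adopt the wash if ΔCt falls and the known positives amplify at least as early, since the spike alone cannot detect DNA lost in washing. Keep checking afterward. Up to about half of the extracts may remain strongly inhibited and need dilution or repurification before you call them negative.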